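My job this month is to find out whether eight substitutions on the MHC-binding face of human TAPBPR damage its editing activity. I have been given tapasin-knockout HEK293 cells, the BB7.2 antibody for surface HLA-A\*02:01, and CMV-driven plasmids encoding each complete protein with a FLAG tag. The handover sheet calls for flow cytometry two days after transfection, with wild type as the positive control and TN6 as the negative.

I need to ask what TN6 is actually negative for. It loses binding to folded MHC-I. My plasmids retain the native transmembrane region and tail, so their products will mostly occupy the ER and Golgi, where partly folded MHC-I is also available. TN6 should rescue there much like wild type, plausibly through chaperoning. All eight substitutions could look harmless even if none of the proteins can edit.

So I will clone the luminal domains ahead of the HLA-G transmembrane domain to send them to the surface, where I can expect wild type and TN6 to separate.

My first run will contain only vector and those two controls in both architectures. From BB7.2 fluorescence I will take (mutant − vector)/(wild type − vector). I predict that TN6 stays high in the original and drops to about zero in the chimera. That prediction has a narrow basis, one overexpression system, and if the drop is missing I won't report editing.

Then I will run the eight chimeras, staining surface and total FLAG too. Any that fail will need an exchange assay with purified ectodomain before I call them inactive.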